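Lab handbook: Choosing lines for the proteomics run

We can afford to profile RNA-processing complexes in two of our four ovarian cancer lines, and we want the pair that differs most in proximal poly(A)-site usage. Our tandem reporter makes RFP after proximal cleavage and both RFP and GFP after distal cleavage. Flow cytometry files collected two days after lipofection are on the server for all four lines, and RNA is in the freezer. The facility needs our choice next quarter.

Most people would rank the existing ratios and send the two extremes. However, transient reporters can flatten real differences between lines, even while responding properly to site strength and inhibitors. Choose the pair using integrated reporters.

1. Place the doxycycline-inducible reporter between piggyBac repeats, supplying rtTA and a selection marker. Integration matters most, because it can recover differences that free plasmid hides.
2. Build a matching control without the proximal site to correct for translation differences.
3. Co-transfect with transposase, making three independent polyclonal pools per construct and line to average over insertion sites.
4. Select for about two weeks. To confirm that free plasmid has cleared, check that an unselected, no-transposase culture stays dark on induction.
5. Induce all lines together and read at about 48 hours, once a pilot shows stable ratios.
6. Calculate median log2(RFP/GFP) in RFP-positive cells and subtract each line's control, treating pools as replicates. Higher scores mean more proximal usage.
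7. Before submitting the extremes, confirm their order with endogenous isoform ratios from the frozen RNA, including intronic sites, because evidence for this approach covers few lines.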